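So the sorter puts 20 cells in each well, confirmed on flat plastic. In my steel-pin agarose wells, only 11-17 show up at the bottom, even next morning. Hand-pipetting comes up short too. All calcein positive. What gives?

My bet is that the missing cells are caught on the agarose above the bottom. Steel pins can leave machining grooves, a lip at the mouth or small tears on withdrawal, and cells can sit on those for days even though agarose is non-adhesive. Since hand-pipetting also falls short, sorter aim is unlikely to be the main problem.

Next, cells may be slipping under the gel, if the pins touch the plastic or lift the floor as they come out. Or you may be undercounting, because 20 touching cells easily merge in calcein.

To tell these apart, sort Hoechst and calcein stained cells into a few wells, then focus from the gel surface down to the plastic within an hour, counting nuclei. Cells on the shoulder or walls mean trapping, cells spread at plastic level mean a leak, and 20 nuclei at the bottom mean nothing was lost. If cell-sized fluorescent beads also hang up, the well shape or finish is responsible.

For trapping, prefill with medium, clear bubbles and spin at 100 to 200 g for two minutes straight after sorting. A funnel-shaped entrance can help, but polishing the pins may not, since withdrawal can still damage the gel. For leaks, leave 0.5 to 1 mm beneath the pins, and withdraw them slowly from chilled, wetted 2% agarose.

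Failing that, use round-bottom ultra-low-attachment plates or shape the pits with air. Put 100 µL of 1.5% agarose at 40°C in each well of a 96-well plate, then blow filtered 25°C air at about 10 L/min for 30 seconds through a flat-tipped needle (260 µm bore) centered 3 mm above it. Recheck settling, and record each well's actual starting count.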